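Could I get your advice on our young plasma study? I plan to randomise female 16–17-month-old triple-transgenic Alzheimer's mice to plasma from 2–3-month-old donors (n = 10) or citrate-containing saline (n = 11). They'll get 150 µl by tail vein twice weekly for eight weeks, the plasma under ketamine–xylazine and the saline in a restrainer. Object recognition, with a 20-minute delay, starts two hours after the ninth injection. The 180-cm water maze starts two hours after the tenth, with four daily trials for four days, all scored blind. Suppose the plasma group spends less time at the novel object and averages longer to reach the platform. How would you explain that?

Let's ask what these tasks assume. They were developed for alert rodents that explore readily, swim normally and stay warm. Our plasma mice are old, and will be tested two hours after ketamine–xylazine, while our controls have had no anaesthetic.

Is two hours enough? The mice may be walking, but sedation and hypothermia can outlast that, particularly in aged animals, and ketamine blocks the NMDA receptors needed for encoding. That could readily reduce exploration and novelty preference. In the maze, it could slow swimming and spoil first-day learning, raising the four-day average. The next twice-weekly dose may also land within testing, and nine or ten anaesthetics could have cumulative effects.

Could plasma itself do harm? A transfusion reaction or volume load is possible, but the volume is matched, and we have a much stronger explanation already.

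So we would attribute the poorer performance most probably to anaesthesia, with any plasma effect impossible to separate. Lower total exploration, slower swimming and a gap largest on dosing days would support that. Before starting, we should give both groups their injections identically, preferably awake in the restrainer, and test at least a day after dosing, scheduling injections after the day's trials.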